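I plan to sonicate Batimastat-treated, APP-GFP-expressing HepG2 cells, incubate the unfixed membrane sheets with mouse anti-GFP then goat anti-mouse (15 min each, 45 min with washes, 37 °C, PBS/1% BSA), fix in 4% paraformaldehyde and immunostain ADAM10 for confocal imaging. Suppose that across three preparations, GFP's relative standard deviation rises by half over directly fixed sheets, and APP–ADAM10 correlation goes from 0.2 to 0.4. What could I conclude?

I start with what the numbers measure. Relative standard deviation reports how uneven the GFP image is, whatever made it so, and correlation reports how far the two channels brighten together. The antibodies can reach a cytoplasmic GFP tag on these sheets, so cross-linking is plausible. However, my treated sheets also spend 45 minutes unfixed at 37 °C, while the reference sheets are fixed at once.

What would I see if the antibodies did nothing? The sheets have lost their cytosol and ATP, and their remaining cortex and peripheral proteins can wash away while membrane proteins stay mobile. Even at a slow, roughly estimated 0.01 μm²/s, a protein can travel several micrometres in that time, ample to coalesce into visible patches. APP already tends to self-associate, and Batimastat prevents shedding without preventing aggregation. If both proteins collect in the same surviving domains, or are lost from the same areas, unevenness and correlation rise together. A rise by half is modest enough for incubation to supply much of it, and three preparations would simply reproduce that effect.

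I also wonder about the ADAM10 stain. A mouse primary could be captured by free arms of the bound goat anti-mouse, and its secondary would label the anti-GFP. That could easily double the correlation, but a rabbit primary with a cross-adsorbed secondary largely removes the concern.

I could conclude only that APP-GFP becomes patchier and overlaps more with ADAM10 after the whole incubation. I could not yet credit this to cross-linking, or say that APP drags ADAM10 along through a physical association. I need sheets taken through the same 45 minutes and washes without antibodies, or with an irrelevant mouse IgG and the secondary. I expect these to show some clustering themselves, and only the increase beyond them counts as antibody-induced. If ADAM10 correlation still rises while an unrelated membrane protein stays unaffected, that would support specific association, though not necessarily direct binding.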